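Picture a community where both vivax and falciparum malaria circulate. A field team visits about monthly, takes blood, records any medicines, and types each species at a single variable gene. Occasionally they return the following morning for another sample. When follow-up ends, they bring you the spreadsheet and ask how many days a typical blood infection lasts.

Give them the vivax figure as a probable floor, unless you can show that your analysis recovers long infections. Why? Imagine a genotype that stays for ninety days. A relapse can look identical at that gene, so your model can describe this as three thirty-day episodes, and it tends to favor that story. Infections look too short, and relapses seem to come too soon. Informative priors and tight intervals don't rule that out.

Start by giving each genotype an acquisition rate, and include a detection probability per sample. Use Weibull durations with mean d, shape k and scale d/Γ(1+1/k). For vivax, add relapse and liver-clearance rates. Sample the parameters together with infection and clearance times by MCMC, allowing for treatment and prophylaxis. Those next-morning samples supply your detection prior. Think roughly 0.5 for vivax and 0.7 for falciparum.

Now comes the part that counts most. Simulate your own design over a grid of durations, shapes, detectabilities and relapse rates, reaching several times your estimated duration. Refit without touching the priors, and plot estimate against truth. Whichever truths give answers like yours are still in play.

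Do this for each species. Falciparum generally behaves, unless detectability is low or k is small. Seasonal or uneven exposure tends to matter less.

Next, count runs of positive visits and refit vivax with relapses switched off. Mostly lone positives and a similarly short answer suggest real brevity, though missed detections shorten runs too. Then discard every second visit and see what moves.

Finally, tell the team that the mean detectable duration could exceed your upper limit, that relapse frequency is probably inflated, and that these fits alone cannot show vivax clears faster. Assign individual recurrences probabilities only. The evidence comes from one model family with constant relapse rates and detectability, so please don't just multiply by three.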